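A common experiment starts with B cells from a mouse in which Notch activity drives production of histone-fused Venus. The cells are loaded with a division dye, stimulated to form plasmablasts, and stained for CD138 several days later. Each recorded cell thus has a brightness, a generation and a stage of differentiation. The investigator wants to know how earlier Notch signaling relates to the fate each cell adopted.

Division shares histones between daughters, so dilution alone leaves F0/2^n of the background-subtracted starting signal F0 after n divisions. Fixing n should then preserve the founders' ranking, with plasmablasts from Notch-dependent marginal zone cells brightest. Test this by comparing Venus-low fractions across CD138 bins within one generation. Expect the reverse: more CD138 goes with more dim cells. Thus starting brightness, later synthesis or retention must differ, though which is unsettled. About half of marginal zone cells start dim despite high Hes1 and seem more primed to differentiate. Correcting for division therefore cannot by itself recover signaling history.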